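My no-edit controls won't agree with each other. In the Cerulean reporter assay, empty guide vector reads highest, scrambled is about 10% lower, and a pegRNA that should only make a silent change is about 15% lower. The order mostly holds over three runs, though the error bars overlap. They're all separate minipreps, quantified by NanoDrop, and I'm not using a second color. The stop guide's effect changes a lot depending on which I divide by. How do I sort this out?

The likeliest cause is that your separate minipreps transfect differently, and without a second color that looks like a change in Cerulean. NanoDrop counts RNA and other contaminants as DNA, and it tells you nothing about endotoxin. Reusing the same preps would reproduce the same order, so three runs don't establish a biological difference.

There may also be a real effect in the silent control, because a nickase targeted to the reporter can modestly lower its protein without writing any edit. Scrambled and empty vector miss this background, so dividing by them tends to overstate editing, even with a second color. Empty vector could read high because it lacks the burden of a functional guide. With overlapping error bars, some of the spread may just be noise.

I'd sort it out in one experiment:

- Make two or three independent, transfection-grade preps of each guide plasmid side by side. Quantify them with a DNA-specific dye, such as Qubit, and check them on a gel.
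- Add a red marker such as mCherry, ideally on the reporter plasmid under its own promoter, though cotransfecting it at about 10% of total DNA works. Use Cerulean relative to red, gating on red cells if you use flow.
- Make one master mix of reporter, editor and marker, then split it and add equal amounts of each guide. Run triplicates and avoid edge wells.
- Include the guides without editor, replacing it with filler DNA.
- Include the stop pegRNA with Cas9 H840A nickase lacking reverse transcriptase, plus any second nicking guide you use, to measure the loss from targeting alone.

If the controls converge, it was prep quality or delivery. If the silent guide stays low across preps, and only with editor present, it is a real effect of targeting the reporter.

Either way, I'd divide by the nickase control to approximate the effect of the stop. The silent pegRNA is a reasonable alternative, provided it shares the stop guide's spacer and has a similar extension. If it doesn't, make one that does. Fix that choice beforehand, normalize within each run, and show scrambled alongside it. If the stop effect is still no bigger than the spread among controls, or you want to quote an efficiency, measure editing by amplicon sequencing.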